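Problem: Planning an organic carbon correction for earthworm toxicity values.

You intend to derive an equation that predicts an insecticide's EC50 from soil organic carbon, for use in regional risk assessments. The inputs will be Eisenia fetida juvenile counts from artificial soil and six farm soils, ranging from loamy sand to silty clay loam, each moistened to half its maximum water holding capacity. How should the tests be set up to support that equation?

Likely trouble: Equal percentages of capacity give unequal suctions. Moisture may alter chemical uptake, so your carbon slope could partly reflect water availability.

Remedy: Measure each soil's retention curve and read volumetric water content at pF 1.6 (−40 hPa). Multiply by water density and divide by dry bulk density for the gravimetric target. Expect about 55% of capacity in artificial soil with 10% peat, and roughly 65–80% in farm soils. Controls are valid at this moisture, although improved reproduction is unproven. Fit your equation to EC50s obtained at that common suction.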